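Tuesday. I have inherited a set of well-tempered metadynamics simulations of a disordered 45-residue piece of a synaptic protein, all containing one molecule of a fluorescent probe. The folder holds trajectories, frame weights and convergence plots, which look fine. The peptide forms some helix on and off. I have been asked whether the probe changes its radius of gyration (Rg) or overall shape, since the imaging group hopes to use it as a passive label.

Probe-free moments in these trajectories need not represent the peptide alone. With finite sampling, compact conformers may be captured, leaving the rest perhaps 1 Å too expanded despite good convergence plots. I could invent compaction that way. I don't know the offset for metadynamics, so I must measure it.

My first job is therefore a peptide-only (apo) run with matching force field, box, temperature, comparable biasing and length. Otherwise my answer is "undetermined".

After reweighting, I'll call heavy-atom contacts within about 6 Å bound and calculate Rg(bound) − Rg(apo), with blocking errors in quadrature. All frames against apo gives the net effect. If unbound minus apo rivals the bound–unbound gap, I won't read that gap as compaction.

Unchanged size wouldn't prove the probe passive, since compact helical states could still grow. I'll compute Sα = Σ(1 − x⁸)/(1 − x¹²), with x each six-residue window's helical RMSD over 0.8 Å, and map −RT ln P(Rg, Sα). Then I'll compare apo and bound populations in the compact basin above apo's main Sα minimum, varying both cutoffs.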